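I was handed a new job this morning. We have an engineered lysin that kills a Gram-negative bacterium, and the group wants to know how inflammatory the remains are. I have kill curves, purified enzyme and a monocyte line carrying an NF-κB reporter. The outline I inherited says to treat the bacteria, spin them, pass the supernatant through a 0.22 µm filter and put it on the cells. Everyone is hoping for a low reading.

Would I believe a low reading, though? Filtration can take an active lysin supernatant all the way to baseline, perhaps because the cationic enzyme gathers lipopolysaccharide, peptidoglycan and DNA into clumps too large to pass. Filtered broth from untreated bacteria could still respond strongly, so that control wouldn't warn me.

My main sample therefore has to stay unfiltered, and the lysin must do the sterilizing, since survivors could kill the monocytes. I'll find a dose that leaves no colonies, then plate 100 µL of every fraction with residual enzyme neutralized. If anything grows after at least a night at 37°C, I'll strengthen the treatment.

I'll filter a matched portion purely for comparison, and save whole lysate in case spinning removes activity too. All three go on the cells at several dilutions, with a viability check. Using folds over vehicle, my fractional loss is (unfiltered − filtered) / (unfiltered − 1), provided the readings are linear and the unfiltered one clearly exceeds baseline.

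The evidence is narrow and the clumping is unproven, so those pairs must tell me how our enzyme behaves.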